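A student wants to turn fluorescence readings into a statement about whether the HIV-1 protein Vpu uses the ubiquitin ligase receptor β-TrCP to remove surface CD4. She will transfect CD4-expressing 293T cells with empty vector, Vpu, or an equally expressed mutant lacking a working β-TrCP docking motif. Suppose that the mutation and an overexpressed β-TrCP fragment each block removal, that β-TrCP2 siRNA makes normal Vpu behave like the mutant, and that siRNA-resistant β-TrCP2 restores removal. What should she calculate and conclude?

She should calculate fractional CD4 removal within each treatment and conclude, in the usual way, that it depends on the ligase. The reasoning follows from how the signal is formed.

First, subtract background staining. Let B be the remaining fluorescence of empty-vector cells under a given treatment. If Vpu removes a fraction R of surface CD4, its cells give F = B × (1 − R). Hence R = 1 − F/B.

Second, use a separate B for every treatment. Knockdown alone can roughly double surface CD4 in these cells, so borrowing the control siRNA baseline would distort R.

Third, calculate R for both forms of Vpu. Whatever the mutant achieves needs no intact motif, so the motif's contribution is D = R(wild type) − R(mutant).

Fourth, consider what can drive D to zero. Mutation destroys the docking site, and the fragment covers it. Those two treatments therefore speak only about the site. Depleting the cell's own receptor leaves the site available and asks whether that particular partner is needed.

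Interpretation becomes difficult when D stays positive after depletion. That happens with a different Vpu target, the antiviral protein tetherin, whose antagonism survives siRNA in 293T cells but falls to about the mutant's level when both β-TrCP genes are deleted in 293FT cells. Tetherin results vary among laboratories, and people studying it should check their cells by double knockout and add-back.

Finally, put in the student's supposed outcomes. D is positive with control siRNA, near zero with β-TrCP2 siRNA, and positive again with resistant receptor. There is no surviving motif-dependent activity to explain, and the rescue ties the loss to the intended siRNA target. This also fits Vpu's established behaviour toward CD4 in these cells, where knockdown agrees with mutant and fragment. She should plot the three D values and write that CD4 removal requires β-TrCP.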